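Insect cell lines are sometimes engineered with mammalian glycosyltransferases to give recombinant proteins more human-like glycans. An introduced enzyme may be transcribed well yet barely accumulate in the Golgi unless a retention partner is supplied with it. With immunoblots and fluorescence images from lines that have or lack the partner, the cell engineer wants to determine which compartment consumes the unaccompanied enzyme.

The amount of a protein found in lysosomes reflects both its arrival and its breakdown. Heavy traffic can therefore leave little intact enzyme and no visible staining.

To expose that traffic, divide each line into an untreated culture and one receiving E64d, leupeptin and pepstatin A for a day. Isolate lysosomes from all four, assess Golgi and endoplasmic reticulum contamination, and immunoblot for a cytosolic tail tag. Include the smallest bands, because luminal digestion can leave short membrane anchors. Express signals relative to a lysosomal membrane protein validated for the species. Delivery is supported when the partnerless line shows excess enzyme with fragments, or a larger gain upon protease inhibition. Failure to see either settles nothing.

Keep bafilomycin A1 out of these preparations. Although it may restore the enzyme, lengthy exposure can do so within the Golgi, seemingly by stalling export, and thus hide the usual destination. This behavior should not be assumed for every host or cargo. Check it by staining separate insect cultures after bafilomycin and after the protease inhibitors.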